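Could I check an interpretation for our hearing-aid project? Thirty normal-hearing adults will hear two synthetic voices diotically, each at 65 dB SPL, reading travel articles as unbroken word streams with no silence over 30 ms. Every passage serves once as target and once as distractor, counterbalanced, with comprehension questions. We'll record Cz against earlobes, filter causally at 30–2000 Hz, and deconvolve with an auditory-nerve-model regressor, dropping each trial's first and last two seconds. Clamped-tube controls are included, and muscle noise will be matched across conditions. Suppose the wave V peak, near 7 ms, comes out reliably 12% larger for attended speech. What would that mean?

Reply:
A 12% change in wave V is tiny in absolute terms, of the order of tens of nanovolts for a conventional response, so it is worth asking what else could supply that much. Acoustic differences easily could, but your voices are level-matched and every passage takes both roles. With diotic presentation, turning the head gives no advantage either. Stimulus artefact should be indifferent to attention, and the clamped tubes test for it.

Muscle deserves a thought because earlobe references can pick up the postauricular response, which can exceed wave V and vary with listening effort. However, it arrives at roughly 12 to 15 ms, and a causal filter cannot move it earlier. Both voices are also extracted from the same recording, so general tension affects them together, and your noise levels are matched.

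The strongest rival is cortex, whose responses are around ten times larger and can change with attention by tens of percent. Leakage of only a few percent might suffice. Yet most of that activity lies below 10 Hz and arrives tens of milliseconds later. Your high-pass attenuates it, and deconvolution largely removes the smearing caused by the slow rhythms of speech. Anticipatory activity could precede a sound, but removing pauses and trimming the trial edges takes away its main opportunities. Any remainder should be broad, so I would make one check in the existing data, confirming that the attended-minus-ignored waveform peaks narrowly with wave V and is flat around zero lag.

With that shape, I would read the result, with reasonable confidence, as selective attention modestly strengthening the subcortical response to the chosen voice, most likely around the lateral lemniscus and inferior colliculus through descending control. Wave V alone would not show whether the change begins there or is inherited from an earlier stage. For your project, it would be a real group-level effect in normal-hearing listeners, with its usefulness for steering an individual's hearing aid still open.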